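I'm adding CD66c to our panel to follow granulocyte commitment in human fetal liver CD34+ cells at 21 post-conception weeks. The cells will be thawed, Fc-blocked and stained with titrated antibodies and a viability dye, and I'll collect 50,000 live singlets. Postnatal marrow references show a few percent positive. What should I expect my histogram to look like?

Sticky thawed cells are the usual worry, but your blocking, titration and dead-cell exclusion address that. I would look instead at the borrowed reference, because a marker's apparent exclusivity depends on which cells were surveyed. A fly genetic driver named for GABA-releasing neurons also labels larval insulin-producing cells, inviting people to credit one group with the other's effects. Here, additional stained progenitors would exaggerate granulocyte commitment, or tempt you to move the gate until only a tail remained.

Expect a large positive fraction, possibly a majority. CD66c, like CD33, is broadly expressed on these cells, although the evidence is too limited to supply a reference percentage. Don't assume that the main peak is negative. Place the threshold using a fetal fluorescence-minus-one control, and run adult blood mononuclear cells as an intensity reference. Before naming or excluding the positive cells, see how far they overlap the CD38−CD45RA−CD90+CD49f+ subset.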